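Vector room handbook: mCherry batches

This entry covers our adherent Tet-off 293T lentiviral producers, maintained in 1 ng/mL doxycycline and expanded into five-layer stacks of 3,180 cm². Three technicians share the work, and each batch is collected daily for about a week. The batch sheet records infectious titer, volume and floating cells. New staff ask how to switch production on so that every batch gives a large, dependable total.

The customary PBS rinse before induction tends to reduce total yield and widen batch differences, probably by loosening the cells. Leave it out.

1. Plate 20,000 cells/cm² and allow 96 hours with doxycycline, so the layer develops while repressed. Poly-L-lysine is unlikely to help.
2. Pour off gently and **do not rinse, even with medium**. Later harvests need these cells attached.
3. Straight away, run in 600 mL of warm, doxycycline-free complete medium slowly. This dilutes a 12 mL residue about fiftyfold.
4. Equalize the layers so none dries, then incubate.
5. Discard and replace the medium at 24 hours, which dilutes the drug further.
6. Harvest and refeed every day from 48 hours. Stop when shedding becomes heavy, since the producing layer is failing.
7. Report summed titer × volume per cm², because an early peak can precede a steep fall.

Support for this default is limited, and the gain is uncertain. Compare rinsed and unrinsed replicates if you change lines, use much more doxycycline, need only early harvests, or see slow induction with an intact layer.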